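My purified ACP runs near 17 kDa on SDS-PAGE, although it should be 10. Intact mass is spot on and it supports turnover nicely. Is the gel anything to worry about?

No, the gel is nothing to worry about. Acyl carrier proteins are well known for running slowly on SDS-PAGE, and a 10 kDa ACP appearing at 15 to 20 kDa is quite normal. They are small and very acidic, and the usual explanation is that they bind SDS differently from the marker proteins. The correct intact mass and good turnover are much stronger evidence, so go ahead and use the prep.

Record the apparent size with your gel image so that nobody later mistakes it for a dimer or contaminant. Avoid estimating concentration from the band or a Bradford assay, because ACPs can bind Coomassie poorly. Use A280 with a calculated extinction coefficient, or BCA if yours has too few aromatic residues.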